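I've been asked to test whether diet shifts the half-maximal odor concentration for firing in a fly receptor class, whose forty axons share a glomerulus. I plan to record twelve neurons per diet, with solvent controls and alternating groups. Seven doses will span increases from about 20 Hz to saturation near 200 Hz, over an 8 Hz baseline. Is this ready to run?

I'm describing a converging population from a few of its members. That can mislead when each member's response is smaller than its own fluctuations. Near threshold, electrodes can miss an extra spike per neuron while terminal imaging detects a response, probably by pooling dozens of axons. Calling such a dose ineffective would be a mistake.

But my comparison rests on no such null. Assuming Poisson firing, baseline noise over half a second is 4 Hz, and even my weakest dose adds five times that. The midpoint lies far higher. Electrodes resolve this whole range, and firing is the quantity I was asked about, which terminal calcium doesn't always track.

I'll run it as written, subtract solvent responses, fit each neuron's curve, and compare half-maximal concentrations between diets.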